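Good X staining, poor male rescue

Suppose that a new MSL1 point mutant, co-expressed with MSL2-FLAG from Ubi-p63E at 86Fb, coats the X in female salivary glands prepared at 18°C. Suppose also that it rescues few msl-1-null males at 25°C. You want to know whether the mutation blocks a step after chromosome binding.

First establish whether the two assays had comparable protein supplies. Cooling weakens GAL4/UAS expression, but it raises both wild-type MSL1 and MSL2-FLAG in adult msl-1-null females expressing them from this promoter and site. Whether glands, males or your mutant respond that way remains open, so the mismatch alone demonstrates neither a dosage effect nor a later block.

Check that each assay has a wild-type control at the same temperature and copy number. Then rear one cross partly at 18°C and partly at 25°C. Compare female third-instar glands between temperatures, and do likewise for stage-matched males collected before they die. Run each pair on one gel as twofold dilutions, detect MSL1 and MSL2, and correct to total protein. Verify any difference with newly reared animals.

When the levels agree, no adjustment for temperature-dependent dosage is needed. When either is higher, start by repeating the spreads at 25°C. In that case, propose a defect after binding only if good staining and poor rescue occur at the same temperature.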